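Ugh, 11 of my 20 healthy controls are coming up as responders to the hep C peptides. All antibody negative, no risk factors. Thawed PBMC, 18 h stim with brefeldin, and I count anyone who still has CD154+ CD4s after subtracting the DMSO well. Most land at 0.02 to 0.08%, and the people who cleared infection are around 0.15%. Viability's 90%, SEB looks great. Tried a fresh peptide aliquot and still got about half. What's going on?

Your responder rule is the likeliest culprit. With no true response, the peptide well beats DMSO about half the time by chance, which matches 11 of 20. CD154 alone can also have high background overnight, and subtraction leaves its noise and any non-specific activation.

That varies between labs, so run triplicate DMSO and peptide wells on a few controls, matching the DMSO concentration. If DMSO wells differ by 0.02 to 0.08%, it's noise.

Score CD4s making interferon gamma, TNF or IL-2, and report CD154-only cells separately. Require three times background, at least 20 positive events and counts significantly above DMSO (one-sided Fisher's exact test, false discovery rate at most 0.01). Recalculate your healthy range and confirm that the rule separates new controls from cleared donors. It can miss weak responses, so collect 200,000 CD4s and try gating CD154 together with the cytokines to reduce background.

If the same controls stay positive, suspect cross-reactive memory cells or a synthesis contaminant, which another aliquot would share. Test subpools and an independently made lot to separate those.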